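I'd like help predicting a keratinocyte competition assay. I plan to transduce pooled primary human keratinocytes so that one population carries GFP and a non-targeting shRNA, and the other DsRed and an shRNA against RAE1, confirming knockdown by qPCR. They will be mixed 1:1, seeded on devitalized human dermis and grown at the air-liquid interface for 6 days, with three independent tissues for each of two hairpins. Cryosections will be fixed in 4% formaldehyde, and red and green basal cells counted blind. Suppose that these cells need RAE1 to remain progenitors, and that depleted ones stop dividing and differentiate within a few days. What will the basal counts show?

The basal layer at day 6 should be mostly green, with red RAE1-depleted cells well below their starting 50% for both hairpins. The remaining red cells should lie mainly in the suprabasal, differentiating layers.

Basal places are held by cells that stay attached and keep dividing. Green controls will do both, while red cells will stop cycling, lose their attachment and move upwards. As a rough illustration, two extra doublings by the controls would turn 1:1 into 4:1, leaving 20% red even before any red cells leave the basal layer. The exact figure depends on how quickly RAE1 falls, and the hairpin with stronger knockdown will probably give the greater loss. Some red basal cells will persist because knockdown varies between cells.

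Since colour is tied to hairpin, you might wonder whether DsRed itself could handicap the cells. To decide this competition, it would have to impose a severe penalty within six days, which allows only a few divisions. Even a 10% lower growth rate over three doublings would only move the red share from 50% to about 45%. That is small beside arrest and exit from the basal layer, so it would not change the prediction.

Express the counts as the red percentage of all labelled basal cells in each tissue, treating the three tissues per hairpin as your replicates. Both sets should show a clear fall from the input proportion.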